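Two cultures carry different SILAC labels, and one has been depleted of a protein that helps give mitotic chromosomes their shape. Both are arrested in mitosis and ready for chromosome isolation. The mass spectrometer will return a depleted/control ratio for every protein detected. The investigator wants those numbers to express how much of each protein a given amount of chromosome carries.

Start with what reaches the instrument. If N mitotic cells each contain DNA mass d, and a fraction s survives isolation, the recovered DNA is Nds. A protein present at amount a per unit DNA gives a signal proportional to Ndsa. For equal cell numbers, it follows that

R = (s_depleted/s_control) × (a_depleted/a_control).

Only the second factor is wanted. Sharing a tube does not cancel the first if one population's chromosomes break more readily. With condensin loss, expect it to be about one half.

Dividing by histone H4 seems to remove that factor. However, a contaminant recovered independently of chromosomes never contained it, so its ratio would double. This is one possible reason that arithmetic alone can fail.

The recovered DNA must therefore be equalized at the bench. Purify the populations separately, measure each concentration c with PicoGreen before adding SDS, and mix volume m/c of each for a common mass m. Verify that core histones are near one, then remove residual mixing error with log2(R_protein/R_H4).

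Fragility is an inference from one cell line, so check relative survival yourself through DNA yield per mitotic cell.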